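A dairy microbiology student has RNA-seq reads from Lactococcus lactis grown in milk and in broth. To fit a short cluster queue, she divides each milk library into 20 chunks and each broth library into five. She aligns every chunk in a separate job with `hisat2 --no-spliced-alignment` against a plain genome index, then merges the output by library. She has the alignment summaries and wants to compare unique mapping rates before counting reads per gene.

Question 1. When does dividing a library systematically change what HISAT2 reports?

Answer. It does so under default spliced alignment, where each process reuses splice sites discovered in its earlier reads. Those sites appear mainly to reveal additional placements. A process given only part of a library learns fewer of them, so some reads that would have been multimapped are reported as unique.

Question 2. Could that distort the comparison between milk and broth?

Answer. No, because her command includes `--no-spliced-alignment`. None of her jobs discovers junctions, so none has any to pass on to later reads. Each read is searched against the same reference with the same information, whether its library was cut into five pieces or 20.

Question 3. How should she proceed?

Answer. She should use the ordinary calculation. For each library, she adds up the uniquely aligned reads across chunks, divides by the total input reads, and multiplies by 100. She can compare those rates and go on to gene counting without realigning or equalizing the chunk counts.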